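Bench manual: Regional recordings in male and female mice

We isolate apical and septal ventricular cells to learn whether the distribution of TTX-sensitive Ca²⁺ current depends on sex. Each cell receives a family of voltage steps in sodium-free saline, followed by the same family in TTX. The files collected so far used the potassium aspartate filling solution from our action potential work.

1. Set aside the potassium recordings. K⁺ exits through Na⁺ channels, so its outward current remains after TTX subtraction and can conceal Ca²⁺ entry.
2. Do not substitute cesium, which also permeates and can wholly mask the apical current.
3. Fill electrodes with 150 mM N-methyl-D-glucamine, 4 mM Mg-ATP and 5 mM EGTA (pH 7.3 with HCl), because this large cation is impermeant. Keep every ingredient free of Cs⁺, K⁺ and Na⁺.
4. Remeasure both regions in both sexes with this filling, so that subtracted current densities are comparable.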